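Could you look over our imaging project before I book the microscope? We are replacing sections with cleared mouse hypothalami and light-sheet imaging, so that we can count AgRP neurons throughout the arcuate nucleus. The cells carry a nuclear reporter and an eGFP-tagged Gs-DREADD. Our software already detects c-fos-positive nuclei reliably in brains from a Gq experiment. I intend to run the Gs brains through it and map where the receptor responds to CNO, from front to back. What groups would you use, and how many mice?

Build the map on phosphorylated CREB (pCREB). Your present pipeline could return a nearly empty map from a working receptor, and imaging more cells will not fix that. Gs activation in AgRP neurons can produce pCREB and several days of extra feeding with no measurable gain in c-fos, despite CREB's role in Fos transcription. Your earlier brains suited the software because Gq yields c-fos, with little or no change in pCREB.

1. Establish that pCREB staining survives clearing. Compare fed mice with mice fasted for 20 hours, which should stain more strongly. Check antibody penetration against ordinary sections, and retune the detector against manual counts.
2. Set up three experimental groups: Gs mice with CNO, Gs mice with saline, and reporter-only mice with CNO. Process CNO-treated Gq brains alongside them so that a blank c-fos channel can be interpreted.
3. Inject 1 mg/kg CNO intraperitoneally early in the light period and fix at two hours. Keep these groups freely fed to hold baseline pCREB down.
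4. Label both markers, and amplify eGFP with an antibody. Invisible native fluorescence does not mean that a region lacks functional receptor.
5. Compute 100 × (reporter nuclei with pCREB) / (all reporter nuclei) for each brain, then repeat within predefined front-to-back bins. The mouse remains the unit of analysis, however many nuclei you detect.
6. Run a pilot to obtain the pCREB treatment difference, Δ, and the standard deviation across mice, σ. Allow about 16(σ/Δ)² + 1 animals per group for 80% power on the overall comparison at two-sided α = 0.05. Leave your Gq effect size out of this calculation, since the Gs c-fos difference may be near zero.
7. Present c-fos as a secondary map and keep brains that lack it. Any claim of no change needs a confidence interval contained within limits you set in advance.

This marker pattern has little evidence behind it beyond one dose and interval, and stronger expression could alter it. Your two-marker pilot will show whether it holds in your preparation.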